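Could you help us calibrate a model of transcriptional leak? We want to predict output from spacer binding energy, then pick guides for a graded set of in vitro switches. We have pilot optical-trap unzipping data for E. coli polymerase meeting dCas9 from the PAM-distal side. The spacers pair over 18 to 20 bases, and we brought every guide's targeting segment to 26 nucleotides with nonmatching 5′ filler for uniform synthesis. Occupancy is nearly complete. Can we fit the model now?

Remake the calibration guides without filler before you fit. Polymerase coming from this side rezips the DNA bubble and dislodges the guide from its 5′ end. An unpaired extension weakens the block, probably by helping the hybrid begin to peel, even at full occupancy. Your shorter spacers also have longer tails, so the fit could credit binding energy with effects of the filler and mispredict your switches.

1. Classify every 5′ end as flush, unpaired, mismatched or paired with the displaced DNA strand. Keep these classes separate in the model.
2. For your tightest switches, add an inverted repeat of five to seven nucleotides that pairs with the displaced strand and bridges the bubble. Expect read-through to fall from around two in five to one in five or less.
3. Compare flush, filled and bridging versions of the same spacer. The tail penalty is sparsely documented, and its length dependence is unknown, so you cannot simply subtract a constant.
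4. Use your pilot to set numbers. Allow about 100 collisions per guide for a twenty-point gap and 390 for ten points, spread over chambers.
5. Stall polymerase, bind dCas9, wash, chase, quench and unzip. Fix chase time and GreB, which increases passage substantially.
6. Record each chamber's starting fractions with both proteins (B), only polymerase (A), only dCas9 (C) and neither (N). Measure spontaneous loss for polymerase (r) and for each guide complex (d).
7. After the chase, record the fraction with polymerase over 60 base pairs upstream of the target (U) and the fraction bare or with polymerase downstream (F). Eviction followed by stalling is not read-through.
8. Compute c = 1 − U/[(A + B)(1 − r)] and q = c(1 − r) + r. Fit your model to read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)].

Before choosing switches, verify agreement with bulk run-off, negligible PAM-proximal passage, and loss of the distal force dip in most bridging-guide traces. Any use in cells needs its own test.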